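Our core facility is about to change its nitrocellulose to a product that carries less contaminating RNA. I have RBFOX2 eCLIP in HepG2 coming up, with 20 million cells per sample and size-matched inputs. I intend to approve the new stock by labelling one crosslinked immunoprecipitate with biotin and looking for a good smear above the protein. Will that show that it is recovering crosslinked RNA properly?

Add a second immunoprecipitate from 20 million cells that receive no UV. A smear alone can't tell you how much signal depends on crosslinking. Some nitrocellulose shows labelled RNA from unirradiated HepG2 samples, typically at a tenth of the crosslinked intensity, and your cleaner stock could show more than the old one.

Ligate 500 pmol of pCp-biotin to each sample instead of the RNA adapter. Run them in the same gel, transfer to the new stock, and compare chemiluminescence over the area you normally excise.

If the unirradiated lane passes about a fifth of the other, treat that as an informal trigger to prepare libraries on a lower-background membrane too. Compare fold-enrichments and significant peaks between the products, using replicates on one product as your benchmark.

Don't send the stock back just because you can see the control. Enrichment over size-matched input is generally little affected, and going back may add membrane RNA to your libraries, the inputs above all. Approve the new product if the control is weak beside a clear RBFOX2 smear, or if the profiles agree.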